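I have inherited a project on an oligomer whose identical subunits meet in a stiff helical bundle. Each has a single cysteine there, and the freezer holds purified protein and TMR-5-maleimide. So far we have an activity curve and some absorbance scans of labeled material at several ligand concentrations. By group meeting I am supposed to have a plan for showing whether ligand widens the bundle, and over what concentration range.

My first impulse is to plot the 520 nm stacked-dimer band and call more dimer closer. But this dye has hardly any tether. In a stiff bundle, neighbors might be stuck at angles that prevent stacking, then pair up once things loosen. I could end up reporting an expansion as a contraction.

I need a signal that works without stacking. Homo-FRET between the dyes has an R0 near 44 Å and lowers anisotropy, so widening should push anisotropy up.

That means two batches, one at 0.05–0.1 dye per subunit and one at 0.4–0.6. I'll calculate C(n,k)p^k(1−p)^(n−k), the fraction of n-mers with k dyes at labeling fraction p, to make sure lone dyes dominate the first and multiple dyes the second.

At each ligand concentration I'll collect A520/A554, mean emission wavelength and the four polarized intensities for both batches. Then G = IHV/IHH and r = (IVV − G·IVH)/(IVV + 2G·IVH). What matters most is how far the heavy batch sits below the light one. If the light one drifts, ligand is affecting individual dyes and I can't simply credit separation.

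Could r rise for another reason? Yes, if quenching or dark dimers shorten the lifetime. I need mean lifetimes to hold steady across both batches and the whole titration. While at that instrument, I'll take anisotropy decays and fit two exponentials, linking the slow tumbling time between batches within each condition. Very fast transfer will just look like a lowered starting value.

Each readout then gets its own sigmoid to set against our activity curve. The midpoints may differ, and I'll lean on anisotropy. I won't quote distances without a model covering dimers and the labeling mixture.

The backward stacking trend has thin support and only a likely mechanism, so I shouldn't assume it either. Known resting and activated samples will tell me which way our band runs.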